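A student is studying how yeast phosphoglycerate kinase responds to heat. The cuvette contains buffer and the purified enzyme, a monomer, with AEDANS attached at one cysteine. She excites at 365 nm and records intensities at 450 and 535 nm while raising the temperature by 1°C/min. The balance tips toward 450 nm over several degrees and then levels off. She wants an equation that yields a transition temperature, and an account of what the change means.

The enzyme is a monomer alone in buffer, and that fixes which states the model needs. For a labelled subunit in a noncovalent complex, we would need a released state and its measured spectrum, since a free myosin light chain, for instance, can emit bluer than a bound one. Here there is no partner to leave. The usual model with native and denatured states applies, and the blue shift can be read as greater shielding of the dye from water.

1. Let f be the denatured fraction. After subtraction of the blank, emission from the two populations adds, giving I450 = c[(1 − f)aN + f aD] and I535 = c[(1 − f)bN + f bD]. Here a and b are the brightnesses of each state at the two wavelengths, and c includes concentration and lamp intensity.

2. Form L = I450/I535, which cancels c. Its plateaus are LN = aN/bN and LD = aD/bD.

3. Normalize with P = (L − LN)/(LD − LN). Substitution gives P = qf/(1 − f + qf), where q = bD/bN. Thus P equals f when both states are equally bright at 535 nm, and otherwise it is weighted toward the brighter state.

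4. Across a narrow transition, approximate ln[P/(1 − P)] by the straight line (T − T0.5)/d. Rearranging gives P(T) = 1 − 1/[1 + exp((T − T0.5)/d)].

5. Fit this expression to the normalized data. The signal is halfway through its change at T0.5, and it rises from 10% to 90% over about 4.4d.

6. Cool the sample and measure again. If L does not recover, the fit is an empirical description of irreversible denaturation, and its midpoint must be quoted with the heating rate.

The student can report T0.5 as the apparent denaturation temperature and attribute the shift to burial of the dye in denatured or aggregated enzyme.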